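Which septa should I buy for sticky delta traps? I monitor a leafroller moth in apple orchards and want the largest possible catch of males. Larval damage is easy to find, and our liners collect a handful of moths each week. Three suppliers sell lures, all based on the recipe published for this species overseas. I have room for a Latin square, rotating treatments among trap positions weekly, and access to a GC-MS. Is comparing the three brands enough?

Comparing brands is the usual approach, but products sharing one recipe can all be mismatched to your moths. Even regional recipes can miss. For New Brunswick spruce beetles, a locally matched mix of MCOL, seudenol and spruce terpenes, lacking the classic frontalin, can draw several times the Atlantic lure's catch. Whether your moth offers a similar gain needs testing.

1. Analyse emissions or gland extracts from local calling females.
2. Load septa to reproduce that profile, even if a famous ingredient is missing from it.
3. Include that blend with and without the classic component, alongside a commercial lure. Only the otherwise identical pair isolates that ingredient's effect.
4. Rotate treatments through replicated squares, using identical traps and fresh liners. Keep each trap body with its own lure to prevent contamination.
5. Confirm species, then fit a Poisson mixed model, count ~ lure + (1 | position) + (1 | week). Check overdispersion, test lure by likelihood ratio, and use Tukey-adjusted contrasts.

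Retest the winner next season before switching every orchard.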